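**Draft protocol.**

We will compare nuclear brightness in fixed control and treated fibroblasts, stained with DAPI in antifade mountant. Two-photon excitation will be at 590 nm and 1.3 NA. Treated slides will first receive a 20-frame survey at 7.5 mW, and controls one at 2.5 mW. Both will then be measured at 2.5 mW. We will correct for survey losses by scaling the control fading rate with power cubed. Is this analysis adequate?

**Comments.** One group's correction is calculated from a rule established elsewhere. Such rules impose their source's behaviour on the new subject, as when adult landmarks put a brain-wave reversal too shallow in rat pups.

Here the source is more steeply bleaching dyes. Overestimating the loss would inflate the treated nuclei, suggesting extra DNA.

Fixed DAPI under these conditions has a bleaching exponent above 1 but no higher than 2, on limited evidence and for unknown reasons. Expect 3–9 times faster fading at triple power, rather than 27. Revise as follows.

1. Record decays on fresh fields of both groups at 2.5, 5 and 7.5 mW, correcting for laser drift.
2. Fit the rate per frame, k, at each power.
3. If decay is exponential, divide each brightness by exp(−20k), using the appropriate measured rate. Otherwise, use the measured fraction remaining after 20 frames.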